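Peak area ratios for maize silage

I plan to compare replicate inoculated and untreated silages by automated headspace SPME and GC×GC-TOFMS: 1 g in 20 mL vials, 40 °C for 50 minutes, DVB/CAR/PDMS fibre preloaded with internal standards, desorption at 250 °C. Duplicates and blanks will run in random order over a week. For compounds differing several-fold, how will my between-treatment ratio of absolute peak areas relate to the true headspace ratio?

An SPME fibre takes up each compound according to its affinity for the coating and the extraction time and temperature. That recovery differs greatly between compounds, but it largely cancels when you compare the same compound in similar samples under fixed conditions.

The fibre will age and the detector may drift over a week, so could that create or conceal your differences? With automated sampling, such variation is usually in the region of 10 to 30%, whereas a threefold difference is a 200% increase. Random run order also spreads it across both treatments, so it adds scatter without favouring either. A failure large enough to matter would be obvious in the preloaded standards and duplicates.

Your ratio of peak areas should therefore approximate the true headspace ratio for compounds within the linear range of the fibre and detector. A fourfold difference should read as roughly fourfold, in the correct direction. Average the duplicates for each silo, then report each compound's ratio with a confidence interval based on the replicate silos.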